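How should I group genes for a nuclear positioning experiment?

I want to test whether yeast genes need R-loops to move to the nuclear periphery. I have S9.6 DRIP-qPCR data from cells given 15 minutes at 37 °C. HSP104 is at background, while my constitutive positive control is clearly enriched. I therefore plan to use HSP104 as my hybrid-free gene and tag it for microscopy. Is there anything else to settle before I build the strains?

Best answer: Don't label HSP104 hybrid-free yet. DRIP can miss hybrids at abruptly induced genes, probably because they fall apart during unfixed extraction, and a control elsewhere cannot exclude that. Use R-ChIP: express FLAG-tagged RNase H1, fix the heated culture with 1% formaldehyde for 10 minutes before pelleting, sonicate, immunoprecipitate with anti-FLAG and run qPCR. If signal rises with heat and exceeds both an intergenic site and heated empty-vector cells, pick another hybrid-free gene. Occupancy is indirect evidence, and the advantage over DRIP is thinly tested, so check each candidate both ways.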